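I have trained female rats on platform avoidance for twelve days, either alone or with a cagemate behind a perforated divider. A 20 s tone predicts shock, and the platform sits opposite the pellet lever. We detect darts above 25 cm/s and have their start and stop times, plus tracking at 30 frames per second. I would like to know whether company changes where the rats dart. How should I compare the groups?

Base the comparison of routes on each dart plus 30 frames on either side. Rats often leave the lever before reaching 25 cm/s, so the detected frames can make a crossing look like platform activity. Groups that merely reach top speed in different places could then appear to take different routes.

First merge fragments separated by under 0.8 s, and measure counts and kinematics. Then classify every dart as platform, lever, both or neither, with and without the extra frames.

For each version, fit log[P(category)/P(neither)] = group × day + rat-specific intercept and day slope, and report the predicted probabilities. A difference that disappears with the added frames may concern only where running is fast. Check visit order before calling anything a run to safety.

The one-second margin has had little testing, so watch some clips and also try 15 and 60 frames. Compare with equally long non-dart windows matched for rat, tone period and starting zone, and flag overlaps with shocks or other darts. Finally, confirm that usable floor and platform sizes match before crediting the cagemate.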